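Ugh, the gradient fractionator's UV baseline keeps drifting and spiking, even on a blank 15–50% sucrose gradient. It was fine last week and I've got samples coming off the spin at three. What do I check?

My best bet is air in the flow cell, especially with spikes. Flush with warm water, then 70% ethanol to release clinging bubbles, then plenty of degassed water, tapping the cell gently as it runs. Reseat the fittings and check the piercing needle or piston seal, since a small leak keeps introducing air. Degas the chase solution if you use one, because cold liquids release bubbles as they warm.

Switch the lamp on now so it gets at least 30 minutes, then watch the trace with water in the cell and the pump off. If it's steady when stopped but spikes with flow, suspect bubbles, a leak or debris. If it misbehaves even when stopped and the cell is visibly clear, suspect the lamp or electronics. If flowing water is fine and only the gradient is bad, suspect the solutions.

A dirty cell is the next likeliest cause, as dried sucrose both disturbs the signal and traps bubbles. Soak it for ten minutes in warm water with mild detergent and rinse thoroughly. If you're running cold, also look for condensation on the windows.

For the solutions, read your 15% and 50% stocks against water at 254 nm. A new sucrose lot, oxidized DTT or mismatched additives can cause drift, though a gentle, smooth slope is normal. For the electronics, reseat the signal cable, move off any circuit shared with a centrifuge or freezer, and try a spare lamp if you have one.

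If it isn't fixed by three, keep the gradients upright and undisturbed at 4°C, where they'll tolerate an hour or two. Run a blank before risking a sample. Failing that, collect equal fractions of about 0.5 mL, by pump or by pipetting from the top, and read A260 on a NanoDrop or in a UV-transparent plate against matching blank fractions. You'll lose some resolution, but you can still locate the monosomes and polysomes.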